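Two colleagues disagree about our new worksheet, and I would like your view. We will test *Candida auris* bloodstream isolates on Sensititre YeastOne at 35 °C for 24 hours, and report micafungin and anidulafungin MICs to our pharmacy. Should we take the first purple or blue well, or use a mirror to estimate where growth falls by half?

It is fair to question a color endpoint, because it reflects metabolism, and that can outlast growth. The error arises when inhibited cells convert enough dye to hide the transition. Wild-type *C. auris* can do so along the whole caspofungin row, which is why an all-pink row of that drug is read at about 50% growth reduction.

Your worksheet covers micafungin and anidulafungin, however, and for these two, color is the more dependable reading on this plate. Judging them by growth causes more resistant isolates to be reported as susceptible.

Use the first purple or blue well for both drugs, as the manufacturer directs. When interpreting those MICs, treat either one above 0.25 mg/L as a screening flag for *FKS1* sequencing or confirmatory testing.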